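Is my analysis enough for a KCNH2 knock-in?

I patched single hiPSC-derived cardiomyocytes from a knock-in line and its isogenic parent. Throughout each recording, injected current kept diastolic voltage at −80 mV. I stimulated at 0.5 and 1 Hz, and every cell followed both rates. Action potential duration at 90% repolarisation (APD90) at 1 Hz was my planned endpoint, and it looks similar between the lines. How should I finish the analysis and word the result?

Best answer: A quick verdict of "no difference" can be wrong when the paced cells would otherwise drift freely between beats. Faster hERG deactivation leaves less outward current late in diastole, so spontaneous beats start more depolarised, which probably changes the availability of other channels. A stimulus that arrives early can conceal the effect on duration. In such preparations, spontaneous beats need their own full analysis.

Your cells, however, were kept at −80 mV. Both lines started every beat from the voltage you set, so the stimulus was not cutting any drift short. Every cell also followed both rates, so you have not lost the long action potentials through failed capture. Go ahead with your planned comparison.

1. Apply the same recording quality criteria to both lines, preferably blind to genotype.
2. Find the part of each train where duration has levelled off, which often takes about a minute.
3. Take ten or more successive stable beats. For each, measure the time from the upstroke until voltage has fallen 90% of the way from the peak to baseline.
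4. Average these to give one APD90 per cell at each rate. Extract APD20, APD50, amplitude and maximum upstroke velocity from the same beats.
5. Test the genotype difference at 1 Hz, allowing for differentiation batch. Treat 0.5 Hz and the other measurements as secondary.
6. Report the difference with its confidence interval, the numbers of cells and differentiations, the injected current and the complete capture at both rates.

If the interval excludes any change large enough to matter, write that the lines had similar APD90 at 1 Hz from a diastolic voltage of −80 mV. If it is wide, say that the estimate is imprecise. Either way, keep those recording conditions in the sentence, since they define what you tested.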